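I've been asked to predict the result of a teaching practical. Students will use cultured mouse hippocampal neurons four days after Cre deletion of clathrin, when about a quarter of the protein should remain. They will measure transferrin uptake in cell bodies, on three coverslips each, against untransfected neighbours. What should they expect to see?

Partial depletion makes me wonder whether they'll see anything, since an outcome that needs little activity can survive a big loss. Yeast can grow on a selectable gene that is barely spliced. Synaptic vesicle retrieval can similarly look normal at a quarter of the clathrin and collapse only near an eighth, though labs differ and anyone studying retrieval should check.

That masking needs a surplus, however, and the students are measuring transferrin uptake. In these neurons it falls roughly in step with clathrin, so there is no plateau to hide the loss. I'll keep the single time point and tell them to expect about a quarter of control uptake.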